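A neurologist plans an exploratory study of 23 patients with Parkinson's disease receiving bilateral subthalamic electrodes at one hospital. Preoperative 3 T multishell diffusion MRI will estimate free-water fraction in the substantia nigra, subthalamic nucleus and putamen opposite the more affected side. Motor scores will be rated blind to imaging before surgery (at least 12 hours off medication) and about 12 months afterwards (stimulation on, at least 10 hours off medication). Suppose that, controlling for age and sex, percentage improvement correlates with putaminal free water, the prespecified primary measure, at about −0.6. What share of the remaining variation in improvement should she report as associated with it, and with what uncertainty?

A partial correlation of −0.6 squares to 0.36. With 23 patients and two covariates, its Fisher transform is −0.69, with a standard error of 1/√18, or 0.236. Transforming back gives a 95% interval of about −0.82 to −0.23.

If that result later proved misleading despite blinded ratings and a prespecified measure, one place to look would be the unequal washout. Residual medication at ten hours could inflate postoperative improvement. However, a similar boost across patients would barely alter the correlation. To create it, the boost would have to be large and track putaminal free water. A two-hour difference, usually with reduced doses after surgery, is unlikely to do that.

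Another unseen step is electrode placement, which strongly affects benefit. Placement errors unrelated to free water would add scatter and tend to weaken the correlation. Producing −0.6 would require systematically worse placement in patients with high free water, and nothing here suggests that.

Finally, putaminal free water may partly reflect enlarged perivascular spaces, vascular damage or more advanced disease, which adjustment for age only partly removes. This is plausible and limits any claim about mechanism or added value over clinical predictors. It would not invalidate the association she intends to report.

She should report that putaminal free water is associated with about 36% of the variation in improvement remaining after age and sex, with an approximate 95% interval of 5% to 67%, obtained by squaring the correlation limits. Higher free water accompanies less improvement (partial r = −0.6, 19 degrees of freedom, p about 0.004). Small-sample adjustment lowers the estimate only slightly, to about 33%. This is an exploratory association from one hospital, with a share that could be anywhere from small to large, and its predictive accuracy in new patients remains untested.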